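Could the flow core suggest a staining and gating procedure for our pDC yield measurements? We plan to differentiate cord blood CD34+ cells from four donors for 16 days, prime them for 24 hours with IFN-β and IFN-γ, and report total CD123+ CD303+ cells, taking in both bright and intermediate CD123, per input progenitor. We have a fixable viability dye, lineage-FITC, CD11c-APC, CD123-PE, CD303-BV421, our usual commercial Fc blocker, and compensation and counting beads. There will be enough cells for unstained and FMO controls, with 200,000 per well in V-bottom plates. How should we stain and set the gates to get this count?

The count includes both bright and intermediate CD123 cells, but are those the same kind of cell? A day-16 cord blood culture usually contains myeloid cells and precursors alongside pDCs, and some express moderate CD123. Lineage and CD11c will remove the more mature ones, while immature cells may pass. Their exclusion then rests on CD303.

Could priming make them look CD303-positive? IFN-γ induces CD64, the high-affinity Fc receptor, on myeloid cells. It binds some mouse antibodies well, especially IgG2a, and commercial blockers differ in how fully they cover it. A blocker that works on resting blood cells could therefore leave false double positives here, inflating the yield by a different amount in each donor.

Would the planned controls reveal that? The viability dye deals with sticky dead cells, compensation corrects spillover, and FMOs show spreading. But an FMO omits the antibody, so it cannot show that antibody binding through its Fc region. The intermediate population could look convincingly positive against every control listed.

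So strengthen the block with purified human IgG. Stain for viability in protein-free PBS, wash, and incubate for 20 minutes with your usual blocker plus IgG at about 1 mg/ml. Add the titrated antibodies without washing, stain for 30 minutes cold and dark, wash twice, and add counting beads just before acquisition.

Gate on scatter, singlets, live cells and lineage-negative, CD11c-negative cells, then plot CD123 against CD303. Use primed FMOs to draw adjoining bright and intermediate gates. Convert events to cells using the beads, scale by the fraction of the culture stained, and divide by input CD34+ cells.

On the first run, include one extra primed well per donor, blocked identically, with matched PE and BV421 isotypes replacing those two antibodies. If both gates are essentially empty, sum bright and intermediate cells as planned. If the isotypes populate them, raise the boundaries above that background, and where the intermediate cells cannot be separated from it, report them as unresolved and count only the clearly stained population as pDCs.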